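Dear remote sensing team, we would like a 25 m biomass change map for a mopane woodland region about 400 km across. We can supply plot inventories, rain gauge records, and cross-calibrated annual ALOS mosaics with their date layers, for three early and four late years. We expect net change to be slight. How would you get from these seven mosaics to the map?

Thank you for the details. The step needing most care is combining the years, because each image is a patchwork of separate visits that has already been through someone else's processing. Patches differ for reasons unrelated to the subject, and records of the original conditions may no longer explain by how much.

Your patches are satellite paths. Damp late acquisitions would give bands of false gain, and damp early ones bands of false loss, easily exceeding a slight net change.

We wouldn't rely on the gauges. These stripes can track ground wetness poorly, probably in part because the provider has already adjusted the paths. We would make all twelve early–late change maps at one hectare and divide them by path combination. In overlapping windows, initially 240 km across track by 90 km along, we would flag segments with unusual change and mask areas flagged in most windows. Each year would then be weighted by its surviving pairs in a full-resolution period composite. Please send some known clearings, which should remain visible when we convert the composites to biomass and subtract.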